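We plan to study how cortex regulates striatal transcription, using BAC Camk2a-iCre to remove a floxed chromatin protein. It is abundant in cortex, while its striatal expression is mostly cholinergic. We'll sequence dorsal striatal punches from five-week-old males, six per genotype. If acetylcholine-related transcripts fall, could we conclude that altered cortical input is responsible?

Calling an effect indirect assumes that the responding cells still have the gene. A driver's usual description can't guarantee this, because deletion records any past activity, and rare cell types tend to be left out of the description.

Your responding cells would probably be cholinergic interneurons, fewer than one striatal neuron in fifty. You could be reading their own loss of the protein as a message from cortex.

This line recombines in around 80% of them, so if your gene deletes efficiently, you could see 80–90% fewer positive striatal nuclei. Stain matched sections from knockouts and Cre-negative littermates for the protein and choline acetyltransferase (ChAT), and count each separately. Protein loss with steady ChAT density means deletion in surviving interneurons. To argue for cortical input, delete the gene with viral Cre confined to cortex, and see whether the same transcripts fall.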